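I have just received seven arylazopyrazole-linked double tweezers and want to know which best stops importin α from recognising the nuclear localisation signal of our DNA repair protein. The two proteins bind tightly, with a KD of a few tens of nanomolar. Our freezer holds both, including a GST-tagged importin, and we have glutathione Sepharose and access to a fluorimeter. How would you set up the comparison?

Most people would begin with a competition pull-down, but these tweezers can coat glutathione Sepharose, leaving genuine inhibitors undetected. Trust it only for compounds that leave neither colour nor prey on bait-free beads.

I would buy your signal as a Cy5 peptide and follow its anisotropy. Combine 50 nM peptide with 20 µM tweezer first, as your complex may be too tight to dislodge. After a standard wait, titrate importin from a stock containing those same concentrations. Fit apparent KD for every tweezer and for solvent, and take forward the greatest repeatable fold increase.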